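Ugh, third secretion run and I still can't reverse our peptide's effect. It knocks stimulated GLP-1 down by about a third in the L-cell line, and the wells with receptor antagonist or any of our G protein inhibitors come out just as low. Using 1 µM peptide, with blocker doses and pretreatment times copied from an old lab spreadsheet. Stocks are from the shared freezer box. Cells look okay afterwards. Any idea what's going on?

My best bet is that the blockade is inadequate, since 1 µM peptide may outcompete the antagonist and none of the stocks or doses is validated. I'd work through these in order:

1. The peptide dose may be too high. Titrate from 0.1 nM to 1 µM, then use roughly the EC80. Add antagonist 30 minutes beforehand at about 100 times its Kb, if selectivity allows, and keep it present.
2. The blockers may be inactive or mistimed. Use fresh stocks. Pertussis toxin needs 100 to 200 ng/mL overnight, while YM-254890 usually works at 1 µM for 30 minutes. Confirm that pertussis toxin reverses inhibition by 100 nM somatostatin and that YM blocks a known Gq calcium response.
3. The blockers may lower secretion themselves, hiding a rescue. Compare peptide plus blocker with blocker alone, both stimulated. YM suppresses forskolin/IBMX-stimulated release in GLUTag cells, so if that's your setup, try 300 nM PMA as the stimulus and check that the peptide still inhibits.
4. The effect may bypass your receptor. Test matched solvent and a scrambled peptide, and spike peptide into a GLP-1 standard to check for assay interference.

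Make run four small, with the peptide titration, blocker-only wells and the somatostatin control. If validated blockers still fail at a lower peptide dose, move to receptor knockdown.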